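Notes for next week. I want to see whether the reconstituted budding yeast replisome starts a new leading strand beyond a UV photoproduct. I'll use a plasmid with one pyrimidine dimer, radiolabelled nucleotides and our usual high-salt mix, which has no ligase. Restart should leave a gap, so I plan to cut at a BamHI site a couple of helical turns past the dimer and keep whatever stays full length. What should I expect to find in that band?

I should expect two kinds of daughter. Re-primed ones will be there, since BamHI can't cut a site in a single-stranded gap. But in this system some lagging-strand daughters survive the near cut too, and the reason isn't clear. If I score the whole band as restart, my number will be too high.

So what I most need is a look at the strands inside it. I'll cut near the origin to get rid of the other fork's arm, gel-purify the full-length DNA and digest with BamHI. DpnI goes in for the closing 5 min, 1 μL of a 1:25 dilution, to destroy unreplicated methylated plasmid. Then I'll run a native gel with a denaturing second dimension. A stalled strand together with a restart strand marks re-priming, and Okazaki fragments mark the lagging daughter. I need two separate controls, undamaged plasmid and no Mcm10, and the stalled and restart strands must vanish in each.

Could I get a cleaner band? Lower-salt reactions leave less contamination and still give restart strands. Salt is probably the reason, though I'd need both conditions side by side to know.

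There is also the three-enzyme digest, provided I have sites from about 20 to 85 nt: 1 μL each of BamHI, PmlI and AgeI-HF, in 1X CutSmart, for 1 h at 37°C. That takes out nearly all the lagging material and leaves restart strands. I would lose any gaps that stop short of the last site, making my signal a lower bound. I'd copy the recipe intact, then split a sample among BamHI alone, a triple dose, the farthest enzyme alone and the full mix. I'd keep whichever clears the Okazaki fragments and spares the most restart signal.

For now I only want to know whether restart happens. I'll do the one cut, size the strands and run both controls.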